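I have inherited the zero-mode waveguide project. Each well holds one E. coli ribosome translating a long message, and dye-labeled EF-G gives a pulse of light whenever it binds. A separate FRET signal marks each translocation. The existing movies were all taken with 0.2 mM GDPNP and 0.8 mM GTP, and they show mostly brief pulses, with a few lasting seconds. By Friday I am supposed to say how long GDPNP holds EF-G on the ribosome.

Those wells contain both nucleotides. Kinetic evidence suggests that bound EF-G can swap GDPNP for GTP and escape, while recapturing analog extends the stall. My lifetime could therefore shift severalfold with the mixture.

I need GDPNP:GTP ratios of 1:9, 1:2 and 3:1, all totaling 1 mM, plus GTP alone. I will fit each condition's productive dwells to two exponentials, with its own slow fraction and lifetime, and correct for bleaching. If only the fraction climbs, one lifetime will do. If unbroken pulses also lengthen, exchange is supported, and I will quote each lifetime with its ratio.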